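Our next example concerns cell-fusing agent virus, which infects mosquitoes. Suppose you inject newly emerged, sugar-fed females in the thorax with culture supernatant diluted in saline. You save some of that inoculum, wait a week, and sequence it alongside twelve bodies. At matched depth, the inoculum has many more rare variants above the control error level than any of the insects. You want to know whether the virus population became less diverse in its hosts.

Ask what the starting RNA was sitting in. Had it come from a bloodmeal, we would compare all twelve substitution types between meal and mosquitoes, because blood may oxidize guanine and pad the baseline with false, rare G>U calls. This inoculum was supernatant in saline, and these insects drank sugar, so that source of damage is absent. Proceed normally and keep every substitution type. Calculate one minus the sum of squared allele frequencies at each site, average across the genome, and read lower values in bodies as reduced diversity.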